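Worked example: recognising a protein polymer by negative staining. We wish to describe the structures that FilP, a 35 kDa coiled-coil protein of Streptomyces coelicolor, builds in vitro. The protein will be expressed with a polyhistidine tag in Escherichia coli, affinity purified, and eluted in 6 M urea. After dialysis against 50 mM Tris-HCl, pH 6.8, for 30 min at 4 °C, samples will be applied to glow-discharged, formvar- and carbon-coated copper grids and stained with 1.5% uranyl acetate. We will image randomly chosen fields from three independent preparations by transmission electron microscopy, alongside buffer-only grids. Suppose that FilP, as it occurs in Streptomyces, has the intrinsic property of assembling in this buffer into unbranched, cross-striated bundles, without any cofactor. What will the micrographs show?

Let's follow the protein from column to grid. In 6 M urea, FilP is largely unfolded. As urea leaves, its helices pair into coiled coils, which pack side by side. A regular stagger creates repeating gaps where uranyl stain collects, giving cross-striations.

Could the tag or the foreign host change this? We need no cofactor, and coiled-coil pairing is encoded in the sequence, so E. coli should supply competent protein. The tag adds a short, flexible end to a rod tens of nanometres long. It would have to block an essential end contact or create strong new ones to change the architecture. That is possible, but nothing here points to it, and modest changes in bundle width are more plausible.

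Is 30 minutes enough dialysis? A small, thin sample can lose most of its urea in that time, whereas a millilitre in tubing could remain at molar concentrations. We should therefore use a drop or thin layer against ample buffer, and dialyse longer if bundles are sparse.

We expect unbranched bundles with regular light and dark transverse bands in all three preparations, varying in length and width and occasionally overlapping. Buffer-only grids should show just support film and stray stain deposits.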